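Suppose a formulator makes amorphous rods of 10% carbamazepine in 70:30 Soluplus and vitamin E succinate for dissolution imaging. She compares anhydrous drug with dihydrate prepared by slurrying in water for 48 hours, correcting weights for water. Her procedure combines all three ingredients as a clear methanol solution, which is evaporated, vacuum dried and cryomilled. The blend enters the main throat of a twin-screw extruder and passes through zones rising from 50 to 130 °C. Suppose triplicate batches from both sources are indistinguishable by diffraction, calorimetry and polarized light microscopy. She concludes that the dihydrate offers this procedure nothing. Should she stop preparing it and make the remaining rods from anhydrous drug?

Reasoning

The question is whether starting from the dihydrate changes the finished rods. For that to happen, something particular to the dihydrate must survive into processing. Fed directly into an extruder, it could release water on heating, plasticize the polymer and leave a freshly dehydrated solid that dissolves more readily in the melt. A barrel rising from 50 to 130 °C would give that mechanism room to operate.

Here, however, all three ingredients first form a clear methanol solution. Dissolution destroys either lattice, and the water of crystallization simply joins the solvent. The dihydrate carries about 0.15 g of water per gram of carbamazepine, so at 10% loading it adds about 1.5% of the solids weight, much of which should leave during evaporation and vacuum drying. Reforming the hydrate is unlikely with so little water and so much polymer. The extruder therefore probably receives essentially the same material from both sources, and matching results are expected. They say nothing about feeding intact dihydrate, but her conclusion is limited to this procedure.

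Could a difference escape her measurements and still affect dissolution imaging? Surviving seeds could, but a clear solution makes them unlikely, and polarized microscopy gives no sign of crystals peculiar to either source. Extra retained water could alter mobility, but an appreciable amount should lower the glass transition, and moisture picked up during cryomilling would affect both blends alike. Slurrying might remove a trace soluble impurity, though nothing here suggests that the starting drug needs purification. None of these gives a good reason to expect different dissolution behavior.

Her conclusion is very likely correct for the procedure as described, because the methanol step erases the starting crystal form. She should stop preparing the dihydrate and make the remaining rods from anhydrous carbamazepine.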